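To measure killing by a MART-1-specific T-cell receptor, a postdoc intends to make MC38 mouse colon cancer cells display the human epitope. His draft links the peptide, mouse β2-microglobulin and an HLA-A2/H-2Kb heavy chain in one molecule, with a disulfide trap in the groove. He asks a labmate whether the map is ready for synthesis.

Start instead with the human β2-microglobulin (β2m) leader, human β2m, native Y84 and H74L together. With NY-ESO-1, that hybrid trimer is recognized on cultured B16 and MC38. On B16, versions using mouse β2m plus a disulfide trap or Y84A get no response from T cells that readily kill pulsed targets.

Neither outcome is established for MART-1, so confirm recognition. Test the same T cells on trimer cells and peptide-pulsed cells expressing the untethered hybrid, pretreating both with IFN-γ. If specific killing is confined to pulsed cells, revisit the construct before faulting the receptor.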